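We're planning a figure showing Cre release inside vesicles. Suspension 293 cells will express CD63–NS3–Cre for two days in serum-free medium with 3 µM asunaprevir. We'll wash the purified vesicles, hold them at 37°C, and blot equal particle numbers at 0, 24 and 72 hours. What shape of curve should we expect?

Your clock starts when an inhibitor is removed from purified material. A rising curve requires that the reaction can still proceed there, and removing one obstacle does not establish that. If it cannot, every time point just repeats the starting composition.

For these vesicles, expect a nearly flat line close to zero, with a strong fusion band throughout. That comes from experience with the construct, and the cause remains unknown. You might wrongly decide that your cassette is defective.

To see release, grow the producer cells without asunaprevir. Cleavage then appears slow enough to let some fusion load before it is cut. Harvest at 48 hours, isolate at 4°C and blot beside the inhibited preparation. Expect free Cre plus some remaining fusion from the outset, with no appreciable gain on warming. Build your figure around production with and without drug.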